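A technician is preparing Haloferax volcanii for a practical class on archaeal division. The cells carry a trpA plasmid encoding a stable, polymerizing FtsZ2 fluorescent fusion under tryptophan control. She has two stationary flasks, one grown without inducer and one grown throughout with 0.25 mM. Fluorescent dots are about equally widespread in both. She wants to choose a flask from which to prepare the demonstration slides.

**1. What should she do before choosing?**

She should compare dot intensity, size and number per cell at one exposure that saturates neither sample. Stationary leakage tends to produce several small dots, while continuous induction produces a single large one roughly ten times brighter. Either makes a cell count as positive, so similar prevalence does not make the flasks interchangeable.

**2. How can she tell which dots are reversible?**

She should dilute both cultures into fresh medium, keeping their tryptophan levels, and image after 0, 6, 12 and 18 hours. Dots from leakage should give way to midcell rings and be gone in about half a day. Bright ones that outlast regrowth suggest inclusion bodies, although microscopy cannot prove this. The pattern comes from FtsZ1, so she needs this rehearsal to confirm it for FtsZ2.

**3. Which flask should supply the class?**

She should use the uninduced flask, regrown for 12 to 18 hours. If its rings are too faint, she can titrate tryptophan at dilution between 0 and 0.25 mM, choosing the lowest useful dose.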